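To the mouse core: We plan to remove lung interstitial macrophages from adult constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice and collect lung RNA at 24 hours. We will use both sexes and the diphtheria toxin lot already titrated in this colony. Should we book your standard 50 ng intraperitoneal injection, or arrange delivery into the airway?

Reply: Your design lets two marker genes decide which cells die throughout an animal. Markers often turn up outside the tissue where they earned their reputation, so one population can be credited with another's work. For that to happen, though, the unintended cells must respond at the dose given.

People who aim this cross at microglia meet exactly that problem. Lung interstitial macrophages express both genes and disappear at roughly a tenth of the 500 ng that reduces microglia, so brain projects need a body-wide expression screen, low doses and early lung harvests.

Your target is the more sensitive population. One 50 ng injection removes it efficiently within a day, sparing microglia, blood monocytes, and alveolar, splenic and gut macrophages. Your cross, lot and timing fit those conditions, so book the standard injection, with the usual toxin-treated littermates lacking the receptor.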